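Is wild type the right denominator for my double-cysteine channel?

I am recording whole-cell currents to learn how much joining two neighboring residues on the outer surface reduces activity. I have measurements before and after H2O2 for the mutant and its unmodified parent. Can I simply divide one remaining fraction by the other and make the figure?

Best answer: That could exaggerate the effect. Even without a partner, an engineered cysteine can let H2O2 shut down substantial current, beyond rescue by DTT. Your parent channel cannot reveal this, so add both single mutants.

Then try linking with 1 µM copper sulfate for roughly 40 seconds. Wash, and give 10 mM DTT for a minute. If only the double mutant responds, staying inhibited until DTT arrives, plot that cleaner value. Check the parent first, because copper inhibits some channels directly and this recipe has been established at just one site.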